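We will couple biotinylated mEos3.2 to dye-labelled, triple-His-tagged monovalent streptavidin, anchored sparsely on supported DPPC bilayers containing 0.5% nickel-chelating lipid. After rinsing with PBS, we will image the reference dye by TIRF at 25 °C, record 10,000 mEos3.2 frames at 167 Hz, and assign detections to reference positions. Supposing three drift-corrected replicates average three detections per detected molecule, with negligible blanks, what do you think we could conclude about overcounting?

My first question is whether a molecule stays where its reference image puts it. The recording lasts about 60 seconds, and drift correction removes only shared movement. On a fluid bilayer, diffusion at roughly 1 µm²/s would carry molecules many micrometres and destroy the assignments. But DPPC melts at about 41 °C, so at 25 °C it is a gel, with diffusion slower by orders of magnitude. The triple His tag also provides multivalent attachment. To lose many repeat detections, a substantial fraction of molecules would have to leave the assignment radius before bleaching. I think that is unlikely, and the positions of late detections would reveal it.

Next I wonder whether one reference spot really represents one fluorophore. Monovalent streptavidin binds one biotin, mEos3.2 is monomeric, and sparse anchoring makes overlaps rare. Explaining a mean of three this way would require widespread aggregation, which I have no reason to expect. Empty anchors and proteins that never mature or convert drop out of an average taken over detected molecules, while the negligible blanks exclude appreciable background.

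Finally, I ask whether this factor would cancel the overcounting in another sample. Repeat detections depend on illumination, buffer, frame time and detection threshold, so it could differ in a fixed cell or a different imaging medium. That limits where I would apply the number, but does not undermine the measurement here.

I would conclude that, under these conditions, counting each detection as a molecule overcounts the detected mEos3.2 molecules about threefold, and can make single molecules resemble small clusters. The repeats include both emission spanning consecutive frames and returns from dark states, so three detections need not mean three blinks. Dividing by three estimates the number of detected molecules under matched conditions, while an absolute count also needs the detection efficiency.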